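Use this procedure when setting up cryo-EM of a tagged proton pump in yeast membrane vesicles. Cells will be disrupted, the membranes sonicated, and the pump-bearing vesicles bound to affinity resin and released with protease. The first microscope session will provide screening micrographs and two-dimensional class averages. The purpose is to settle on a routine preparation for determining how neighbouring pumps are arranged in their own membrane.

Plan on a size exclusion step, and check its value on the first batch. For avian TRPM8 in HEK293 vesicles, affinity capture by itself gives poor signal-to-noise, and adding the column makes contrast and distribution much better. The mechanism is unsettled, and the benefit has not been established for yeast membranes or this pump. Freezing only the eluate could nevertheless waste a session on an avoidable problem.

1. Chill the buffers and equilibrate a Superose 6 Increase 10/300 in elution buffer. Using the same buffer keeps the two test samples comparable.
2. Bring the eluate down to 0.5 ml in a 100 kDa regenerated-cellulose concentrator, so that it can be loaded in a small volume.
3. Clarify it for 2 minutes at 10,000g and 4 °C. This keeps particulates off the column.
4. Split the supernatant into equal portions and leave one on ice. Drawing both from one eluate removes batch differences from the test.
5. Inject the other portion and collect the void peak, typically at 8.5–9 ml. Do not send it to waste, because vesicles are too large to enter the resin's pores and emerge here.
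6. Concentrate both portions to an identical grid-ready volume in 0.5 ml, 100 kDa filters, so that each represents the same amount of starting material. For a whole, unsplit batch, aim for about 30 µl.
7. Freeze at least two grids per portion without delay, using the same settings. A single grid can mislead, since ice varies.
8. Judge contrast, distribution and class averages at matched defocus, because defocus itself changes contrast. This reveals whether the column helps, though not the reason.

Where neither portion images well, improve expression, vesicle size, concentration and ice thickness. Where the column-free portion is reliably good, omit the column but continue to spin and concentrate. Otherwise, adopt the column as routine.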